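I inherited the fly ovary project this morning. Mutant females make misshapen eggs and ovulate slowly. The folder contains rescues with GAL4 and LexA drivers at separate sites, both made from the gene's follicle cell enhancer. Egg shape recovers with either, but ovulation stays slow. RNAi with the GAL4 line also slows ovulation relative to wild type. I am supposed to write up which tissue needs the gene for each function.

A quick write-up would claim that ovulation needs the gene in both follicle cells and a second tissue, and both halves could be wrong. If the enhancer fragment itself slows ovulation, it would mask rescue and inflate the knockdown effect. Normal eggs would not reveal that, and the LexA line would simply repeat it.

My first crosses must therefore put each driver, without effector, into otherwise normal females at the rescue copy number. I'll score ovulation and shape separately against matched females without drivers, then compare the rescued mutants with both groups. If both constructs slow ovulation alone, the fragment is my suspect, and I'll check the vector using another enhancer at the same site.

I also need a follicle cell driver from an unrelated locus, harmless alone, whose cells demonstrably express our gene. With the old fragment absent, full rescue and a matching RNAi defect would support action in those cells.

I know of little evidence on how often fragments do this. If ours are clean, I'll turn to coverage, timing, dose, isoform, and background.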